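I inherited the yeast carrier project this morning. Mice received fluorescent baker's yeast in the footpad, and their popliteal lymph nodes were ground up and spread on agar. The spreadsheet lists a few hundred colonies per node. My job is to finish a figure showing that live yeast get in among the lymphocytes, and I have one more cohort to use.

What actually went into the grinder? The capsule and attached lymphatics did, so yeast lodged there could explain every colony. I can't count on rinsing to remove them. I'll plate half the cohort for viability and section the other half's nodes untrimmed, staining B220 and CD3. Then I'll scan each section edge to edge, tallying intact yeast per mouse in surrounding tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones. My figure needs both growth and yeast within those zones. If they only line the rim, I can claim only drainage.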